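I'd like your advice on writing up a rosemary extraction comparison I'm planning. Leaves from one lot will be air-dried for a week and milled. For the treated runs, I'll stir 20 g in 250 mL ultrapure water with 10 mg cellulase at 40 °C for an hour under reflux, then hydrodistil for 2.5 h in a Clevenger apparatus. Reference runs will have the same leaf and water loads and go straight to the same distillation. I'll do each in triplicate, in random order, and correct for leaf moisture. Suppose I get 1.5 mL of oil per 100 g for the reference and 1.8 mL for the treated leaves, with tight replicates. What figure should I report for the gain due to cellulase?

The arithmetic gives an extra 0.3 mL per 100 g, or 20% over the reference. What matters for the write-up is what differs between the two arms. Your treated leaves receive cellulase, but they also spend an hour being stirred in warm water, while the reference leaves go straight to distillation.

That soak could matter in its own right. It rehydrates dried tissue, wets and disperses the powder, and can help release trapped oil. You could argue that 2.5 hours of boiling makes it redundant, but it would only need to release about 0.06 mL more oil per flask to explain your entire difference. That is plausible. Nor is the enzyme an obviously stronger explanation: the dose is only 0.05% of leaf mass, and much of rosemary's oil sits in surface glands beneath a cuticle that cellulase does not digest. Tight replicates cannot separate these causes.

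Reading the volume is a smaller concern. You will be comparing roughly 0.30 with 0.36 mL, which a collector graduated in 0.01 mL can resolve. I would accept the difference as real, while allowing several percentage points of uncertainty on its size.

You therefore have no figure to report for cellulase itself from this design. You could write that "a one-hour stirred pretreatment at 40 °C with cellulase increased yield from 1.5 to 1.8 mL per 100 g dry leaf, a 20% increase over direct distillation." Since you are still planning, add triplicate runs with the identical soak and no enzyme, or heat-inactivated enzyme, randomized among the others. The cellulase gain is then the treated yield minus the soaked yield. If the soak gives 1.8, there is no detectable enzyme gain; if it gives 1.7, the gain is about 6%; and only if it stays at 1.5 can you credit cellulase with the full 20%.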